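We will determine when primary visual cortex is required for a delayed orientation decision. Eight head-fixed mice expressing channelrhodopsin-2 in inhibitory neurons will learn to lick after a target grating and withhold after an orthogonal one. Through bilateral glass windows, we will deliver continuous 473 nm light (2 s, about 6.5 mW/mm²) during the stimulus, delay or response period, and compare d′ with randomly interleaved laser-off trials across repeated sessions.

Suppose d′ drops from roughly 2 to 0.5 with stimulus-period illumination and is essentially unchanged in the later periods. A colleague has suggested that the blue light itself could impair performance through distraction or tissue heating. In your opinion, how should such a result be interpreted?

Let's line up what differs between trials. Laser-on trials add silencing, heat and possibly visible light, so comparison with laser-off trials alone can't separate them. But we also deliver the same light during the delay and response periods, and performance survives.

Take heat first. Two seconds at 6.5 mW/mm² should warm cortex by roughly a degree or less, depending on the illuminated area. That may nudge firing, but we would need it to remove most of the useful visual signal, which is implausible beside the effect of directly driving inhibitory neurons. General distraction fits poorly too, since it ought to disturb remembering or responding as well.

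One thing wouldn't cancel across periods: stray light reaching the retina could mask the grating only while it is displayed. To take d′ from 2 to 0.5, though, it would have to largely obscure an orthogonal orientation difference. That is unlikely with shielded windows and a clearly visible grating, and opsin-negative mice would test it directly.

So we should read the result as showing that visual cortex is needed while the stimulus is being encoded, and is largely dispensable during the later periods tested. The light itself is an unlikely explanation.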